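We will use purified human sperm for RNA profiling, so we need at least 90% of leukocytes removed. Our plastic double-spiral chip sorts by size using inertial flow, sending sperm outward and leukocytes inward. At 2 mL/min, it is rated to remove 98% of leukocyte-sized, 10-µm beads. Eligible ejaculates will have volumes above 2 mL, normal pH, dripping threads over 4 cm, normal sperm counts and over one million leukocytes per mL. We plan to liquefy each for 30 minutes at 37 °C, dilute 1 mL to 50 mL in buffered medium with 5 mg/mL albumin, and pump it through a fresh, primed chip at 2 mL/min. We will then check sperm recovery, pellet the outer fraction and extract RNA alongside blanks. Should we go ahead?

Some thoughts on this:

The 98% rating describes rigid beads, whereas leukocytes vary in size and can deform. Most seminal leukocytes are granulocytes or macrophages near or above the bead size, however, so this alone is unlikely to defeat a 90% target. Crowding is also minor. A sample with 100 million sperm per mL falls to two million after dilution, far below one percent by volume. Albumin at 5 mg/mL is compact and barely changes the flow.

The threads are more troubling. A length above 2 cm after liquefaction indicates abnormal viscosity, so threads over 4 cm select strongly stringy samples that may stay so after 30 minutes of warming. Stringiness reflects long, stretchable molecules and aggregates. Fiftyfold dilution brings viscosity close to that of the medium but leaves those molecules present. At 2 mL/min, channels a few hundred micrometers across or smaller generate shear rates of roughly ten thousand per second or more. Even a relaxation time of one millisecond would then mean that the molecules are deformed ten times faster than they recover. The resulting elastic forces can shift cells from their inertial positions and send leukocytes into the outer outlet.

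The planned checks would miss this. Sperm recovery could be excellent with leukocytes traveling alongside, and blanks reveal only contamination from reagents and handling. Since a leukocyte holds on the order of a hundred times more RNA than a sperm, carryover could give a healthy yield and transcripts wrongly assigned to sperm.

The protocol should change before profiling begins. Residual elasticity is a credible risk, though its size will vary by ejaculate and failure is not certain. Pellet and wash the cells to remove seminal plasma before resuspending them to 50 mL for the chip. Then count CD45-positive cells in the input and outer fraction, allowing for their volumes, and extract RNA only from samples showing at least 90% removal.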